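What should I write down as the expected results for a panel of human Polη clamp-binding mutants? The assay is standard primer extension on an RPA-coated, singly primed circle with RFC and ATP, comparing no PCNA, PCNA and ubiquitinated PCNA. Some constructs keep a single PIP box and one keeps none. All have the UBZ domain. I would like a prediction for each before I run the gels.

Predict from the motifs that remain, and allow for decreases. Losing PIP boxes does not make Polη indifferent to PCNA, since a loaded clamp seems to hinder access to the primer end. PIP1 or PIP3 overcomes that hindrance, whereas PIP2 alone cannot. The UBZ needs at least one box to help.

Relative to each protein without PCNA, expect these changes.

| Boxes remaining | PCNA | Ubiquitinated PCNA |
|---|---|---|
| All three | Up | Up further |
| PIP1 or PIP3 | Barely up | Up |
| PIP2 | Down | Slightly up |
| None | Down | Down |

The last row matters most, because predicting no change or partial rescue would fail a sound preparation.

Score the fraction of primers beyond a fixed length, and divide by that protein's no-PCNA score, which must be high enough to reveal a fall. Use that basal score against a reference to assess catalysis, and use wild-type stimulation to verify loading. These directions rest on sparse, qualitative evidence, so establish their sizes with replicates of verified protein.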